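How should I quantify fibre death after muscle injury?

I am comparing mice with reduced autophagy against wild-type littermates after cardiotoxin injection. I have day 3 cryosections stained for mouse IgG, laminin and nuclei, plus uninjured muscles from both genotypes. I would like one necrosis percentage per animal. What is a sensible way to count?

Best answer: IgG enters a fibre whenever its membrane becomes permeable, whether or not it dies. In injured muscle with reduced autophagy, fibres across most of a section can take it up and apparently survive. Counting them all as dead could add tens of percentage points to your mutants alone. Internalised dystrophin won't settle it, because leaky fibres show that too.

Image whole sections, take the IgG threshold and normal size from each genotype's uninjured controls, and score blind. Call positive fibres leaky if they have normal size and shape, peripheral nuclei and no surrounding infiltrate. Call them necrotic if infiltrating cells surround or invade them; these are typically small or irregular. Report each class as 100 × its count / all fibres, listing regenerating and ambiguous fibres separately.

Then examine the corresponding region around day 6. Survivors should be full-sized and IgG-negative, with peripheral nuclei and sarcolemmal dystrophin. Replacements should be small, centrally nucleated and positive for embryonic myosin. This check matters because the evidence for survival is indirect and limited to one mouse line.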